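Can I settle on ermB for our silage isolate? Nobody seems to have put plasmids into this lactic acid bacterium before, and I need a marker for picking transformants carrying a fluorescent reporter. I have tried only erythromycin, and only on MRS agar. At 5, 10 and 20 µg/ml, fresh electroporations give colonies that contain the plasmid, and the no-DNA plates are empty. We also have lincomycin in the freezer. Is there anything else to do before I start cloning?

Go ahead with ermB and pour your plates at 10 µg/ml erythromycin. Related drugs, closer dose steps and broth tests matter when a gene seems to give no protection, because failure with one drug on agar can hide a marker that works under other conditions. You have no such failure to explain. Your transformants carry the plasmid and grow across a fourfold range in which the no-DNA control gives nothing. The middle dose leaves room for error on either side, so the lincomycin can stay in the freezer.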